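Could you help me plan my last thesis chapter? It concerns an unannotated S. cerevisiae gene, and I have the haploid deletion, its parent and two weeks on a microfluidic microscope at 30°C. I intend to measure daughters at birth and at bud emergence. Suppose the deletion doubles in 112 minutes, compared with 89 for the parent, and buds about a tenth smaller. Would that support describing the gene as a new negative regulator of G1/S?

That claim needs timing data. Wild-type daughters of one birth size reach budding in nearly the same average time whether their medium gives a doubling time of 86 minutes or 124. Slower cells therefore bud smaller, and your deletion could do so on an entirely normal schedule.

Record G1 minutes for at least 100 daughters per strain, rising to at least 300 to confirm an effect. To match birth sizes, I would take the interval containing 80% of each strain's newborns and make ten equal-width bins across the overlap. Average the deletion-minus-parent differences in median duration, then repeat for volume gained. A decrease in both suggests inhibitor loss, whereas a decrease in minutes alone is probably a false lead.

Your examiners may ask why timing stays so steady. The likely answer is that birth size largely sets G1 length. It is also possible that poor nutrition or reduced ribosome production actively lowers the size required for commitment, so normal timing would not rule out altered regulation. Your scoring is the same under either explanation. Propose a negative regulator only if size-matched daughters both bud sooner and add less.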